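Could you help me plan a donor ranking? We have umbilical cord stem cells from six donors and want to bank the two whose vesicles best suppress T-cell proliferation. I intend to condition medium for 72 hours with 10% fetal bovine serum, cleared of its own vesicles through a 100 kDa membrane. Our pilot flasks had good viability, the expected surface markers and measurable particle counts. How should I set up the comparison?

Change the serum before ranking anyone. Filtration at 100 kDa removes most of its protein, including growth factors. Even at 10%, cord cells can lose proliferation and immunomodulatory activity within two days while viability and markers look normal. You could end up ranking tolerance of deprivation.

1. Combine four volumes of serum with one of sterile 50% w/v polyethylene glycol (PEG) 6000. Refrigerate overnight at 4°C, centrifuge for 30 minutes at 1,500 × g, and sterile-filter the supernatant. Expect similar depletion with about fourfold more protein remaining.
2. Supplement the medium with 5% of this preparation.
3. Confirm that each donor's cells multiply over 72 hours as they do in 4% untreated serum, the equivalent dose. Support for this protocol rests on one stem cell type.
4. Harvest vesicles alongside cell-free medium, and subtract that background when calculating doses.
5. Rank suppression at equal particle doses, including the cell-free preparation and PEG alone as controls. Whether leftover PEG alters vesicle cargo or uptake is unknown.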